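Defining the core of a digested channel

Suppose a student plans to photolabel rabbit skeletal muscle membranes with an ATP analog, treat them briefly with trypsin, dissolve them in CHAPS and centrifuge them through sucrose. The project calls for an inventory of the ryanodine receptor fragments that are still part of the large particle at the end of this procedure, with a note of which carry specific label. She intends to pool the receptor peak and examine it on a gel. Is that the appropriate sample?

The choice of sample follows from the claim to be made. Nicked rabbit RyR1 can sediment just like the intact receptor while most of its heavily labeled 70-kDa C-terminal fragment remains higher in the tube. Anyone asking how label is distributed over the whole subunit would undercount that region by examining only the peak, and should compare all fractions with the starting digest.

This student, however, is asking what remains in the large particle. Material that has left it falls outside her inventory by definition, so the peak is the correct sample. She can proceed in the ordinary way.

First, she labels two matched portions of membranes, one with excess unlabeled ATP, and digests and solubilizes them identically. An undigested portion provides a marker for the position of the intact receptor.

Second, she centrifuges the samples through matching gradients, collects fractions and locates the receptor peak. She pools the corresponding fractions from each digest.

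Third, she runs equal proportions of those pools on one gel and records both protein stain and label within the linear range of detection. The stain matters because an unlabeled fragment belongs in the inventory as much as a labeled one.

Fourth, she identifies the bands, for example by N-terminal sequencing. Other membrane proteins also bind ATP, so position and competition alone cannot assign a band to the receptor.

Finally, she calculates each band's label-to-stain ratio without competitor and subtracts the ratio with competitor. The difference measures specific labeling per unit protein.

Her report should give the digestion, detergent and centrifugation conditions and describe the fragments as those retained under these conditions. For that purpose, she should pool the peak and analyze it as planned.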